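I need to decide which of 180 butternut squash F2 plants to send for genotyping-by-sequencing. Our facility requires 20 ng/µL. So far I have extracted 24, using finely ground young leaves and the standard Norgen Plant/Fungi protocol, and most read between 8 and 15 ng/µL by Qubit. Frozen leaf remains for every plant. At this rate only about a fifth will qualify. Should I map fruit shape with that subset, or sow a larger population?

Choosing plants from these readings would discard many that could probably meet the requirement, and would weaken your map for no good reason. The standard protocol lyses at 65°C, and with this CTAB kit, young squash leaves can give around three times as much DNA when lysed at room temperature. A gain of that size would lift most of your samples over the threshold.

The suspected cause is that heating brings out mucilage, which hinders DNA binding to the column. The mechanism has not been established and the evidence comes from a single laboratory, so check before committing the population.

1. Pick about ten plants with plenty of tissue. Powder each sample while frozen and weigh out two equal portions of at most 100 mg.
2. Give each portion 500 µL Lysis Buffer L and 1 µL RNase A, followed by 20 seconds of vortexing.
3. Hold one portion at about 25°C and its partner at 65°C for 10 minutes, with two or three inversions. A chilly bench can precipitate CTAB, so check the actual temperature.
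4. Add 100 µL Binding Buffer I, mix, and chill on ice for 5 minutes.
5. Clear the lysates through filter columns at 20,000 × g for 2 minutes. Finish as usual, with equal elution volumes.
6. From the Qubit yields, compute exp(mean(ln(unheated yield / heated yield))) and run a Wilcoxon signed-rank test on the pairs.
7. Confirm that the DNA runs as an intact high-molecular-weight band and that A260/A230 approaches 2.0–2.2. If heating depresses both yield and that ratio, suspect co-extracted contaminants.

If the gain holds, extract the whole population without heat, including the plants that fell short. Unheated squash DNA is suitable for genotyping-by-sequencing. Normalize every eluate from its own measurement, and only then decide whether any plants must be dropped or more sown.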